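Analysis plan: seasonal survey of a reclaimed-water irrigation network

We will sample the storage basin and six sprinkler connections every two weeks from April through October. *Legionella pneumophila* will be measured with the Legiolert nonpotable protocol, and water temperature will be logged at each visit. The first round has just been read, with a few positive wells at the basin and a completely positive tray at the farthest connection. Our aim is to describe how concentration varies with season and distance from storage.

A brown or turbid well can contain bacteria other than *L. pneumophila*, and those bacteria may dominate one connection while the basin gives true positives. Direct conversion of well counts could therefore create a lasting but false trend with distance, which blanks would not reveal.

Before any tray is discarded, ten randomly selected positive wells spanning both sizes, or all positives if fewer, will undergo species-specific PCR, with sampling at BSL-2. When all n confirm, we will report the most probable number, n, and, for subsampled trays, the one-sided 95% lower bound on the true-positive fraction, 0.05^(1/n).

Any failure will trigger testing of the remaining positives and recalculation from confirmed large and small wells. Trays left unresolved will be recorded as unquantifiable. We will apply no proportional correction, because the estimate is nonlinear.

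Surplus water from one-liter samples will be concentrated for plating and qPCR as cross-checks. The error rate in this network is unknown, so no location will validate another. Only confirmed results will enter the seasonal and distance analyses.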